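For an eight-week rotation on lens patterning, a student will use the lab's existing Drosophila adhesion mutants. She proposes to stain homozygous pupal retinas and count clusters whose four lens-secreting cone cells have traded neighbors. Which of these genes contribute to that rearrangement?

A cluster's outcome can depend on which cells lack a protein: Roughest loss everywhere apparently spares the exchange, while loss from only the joining pair sometimes blocks it. Homozygotes contain no mixed clusters, so she needs marked mutant clones.

Because position matters, she must classify clusters by mutant cells (zero, one or two) in the separating, joining and surrounding pigment pairs. Because pooling dilutes failures, each class gets its own fraction, f = defective/scored, taken after wild-type neighbors finish.

Then f(mixed) > f(all six mutant) identifies a hidden effect. She should start the clone crosses in week one.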